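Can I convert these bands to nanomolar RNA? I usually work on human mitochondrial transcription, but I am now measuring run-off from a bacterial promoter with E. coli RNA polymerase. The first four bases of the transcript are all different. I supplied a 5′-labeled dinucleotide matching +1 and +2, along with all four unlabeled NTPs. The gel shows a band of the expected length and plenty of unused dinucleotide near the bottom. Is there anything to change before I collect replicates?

Bands like yours arise when the polymerase extends a labeled primer to the end of the template. Each product carries one label, so its signal counts molecules regardless of length.

Primer choice can spoil that measurement at the human mitochondrial light-strand promoter, whose transcript opens with three identical bases. There, a dinucleotide can slip or take up the +4 nucleotide early and become a dead end. The remedy in that system is the 5′-phosphorylated +1 to +3 trimer, since the seemingly better anchored +2 to +4 trimer primes poorly.

Your first four bases all differ, so the dinucleotide has no neighboring position in which to pair. You also have run-off of the right length. Keep your primer and collect the replicates.

Use enough primer that adding more no longer raises yield, and sample while product is accumulating linearly. Divide the run-off counts by all counts in the lane, including unused primer, and multiply by the total primer concentration in nanomolar. That gives the concentration of primed run-off RNA.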